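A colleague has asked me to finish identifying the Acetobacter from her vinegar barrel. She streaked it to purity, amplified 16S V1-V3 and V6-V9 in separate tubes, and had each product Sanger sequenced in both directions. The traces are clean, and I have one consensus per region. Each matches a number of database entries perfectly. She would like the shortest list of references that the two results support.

The natural first move is to keep the entries that appear on both hit lists. Is there any reason not to? Combining regions can backfire when a mixture model fits community read counts, because uneven PCR yields and erroneous reads can draw in additional references. That would call for comparing single-region fits with the joint one.

But I have two clean consensus sequences from a pure culture. No abundances enter the calculation, so it makes no difference whether one tube amplified better. This really is an intersection, and it cannot lengthen the list.

I will trim the primers and poor ends, search both sequences against the same full-length database, and raise the hit limit so that no ties are cut off. Then I will keep the accessions that match both queries completely. If none survive, I will recheck the traces and consider that her sequence may be absent from the database. Otherwise she gets all the survivors, with a note that these regions cannot distinguish them.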